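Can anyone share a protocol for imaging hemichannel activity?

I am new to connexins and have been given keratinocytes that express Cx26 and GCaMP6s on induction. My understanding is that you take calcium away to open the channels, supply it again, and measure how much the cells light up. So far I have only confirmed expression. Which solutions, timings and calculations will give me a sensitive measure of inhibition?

Best answer: Set the starting Ca2+ to 60 µM, and verify that uninhibited cells respond in two phases when it is raised. You want a spike within 20 seconds, followed by a broad wave cresting after 2–3 minutes. Your integrated signal depends largely on the wave. Dropping to 20 µM to open more channels can leave only the spike, and hence little signal to inhibit.

The full procedure is as follows.

1. Induce for about 24 hours. Uncontrolled expression of leaky channels kills cells.
2. Prepare confluent cultures, including unblocked, uninduced and 100 µM flufenamic acid controls. Add a selective blocker control if you can.
3. Leave them in 60 µM Ca2+ for 15 minutes at room temperature.
4. Image once per second. After 20 seconds of baseline, bring Ca2+ to 2 mM and continue for ten minutes. The wave needs more than roughly 0.5 mM, and the area levels off at 1–2 mM.
5. Apply about 0.4 µM ionomycin. Its peak should clearly top both earlier ones, ruling out indicator saturation.
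6. Calculate ΔF = F − F0, with F0 as baseline, and average over cells. Divide by peak ionomycin ΔF and integrate from the calcium addition to just before ionomycin. Never reuse a culture.

If the controls show no wave, check both calcium concentrations before blaming the channels. If a drug pushes fluorescence below baseline, the area stops representing calcium load, so confirm by dye uptake. Even a good area may not be proportional to channel activity.

The wave may be IP3-dependent store release, prompted by influx together with the calcium-sensing receptor, and severe deprivation might drain those stores. That is untested, though thapsigargin or receptor knockdown would probe it. Support for the exact threshold is also thin, so try several starting levels in your line and keep whichever best distinguishes blocked from unblocked cells.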